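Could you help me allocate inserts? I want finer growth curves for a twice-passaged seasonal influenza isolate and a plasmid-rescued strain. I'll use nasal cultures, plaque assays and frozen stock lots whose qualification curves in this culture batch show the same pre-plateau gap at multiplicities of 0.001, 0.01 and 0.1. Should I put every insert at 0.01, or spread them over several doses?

Materials made by different routes can carry unlisted components whose activity is mistaken for their own. Lactoferrin from dairy powder can suppress yeasts much more strongly than the pure protein, probably owing to fragments.

In influenza, the likely stowaways are defective interfering particles, which matter more as the dose rises. An isolate can consequently lose at 0.01 and 0.1 but draw level at 0.001, so 0.01 cannot be accepted untested.

That artifact requires a gap that shrinks at the lowest dose. Yours holds steady down to 0.001, with the very stocks and cultures you will use, which supports a strain difference. Put every insert at 0.01, keep at least three per strain, and concentrate your sampling before the plateau.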